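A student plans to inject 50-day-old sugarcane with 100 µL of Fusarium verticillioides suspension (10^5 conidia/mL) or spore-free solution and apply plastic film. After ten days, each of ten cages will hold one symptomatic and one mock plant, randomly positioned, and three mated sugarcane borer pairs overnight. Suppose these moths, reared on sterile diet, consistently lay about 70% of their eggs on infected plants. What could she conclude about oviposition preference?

Each cage offers a choice between two plants of the same age, and random placement prevents position from systematically favouring either. The moths were reared on sterile diet, so larval experience of the fungus cannot explain their choice.

Injection wounds might alter a plant's odour, but both plants received the same puncture, liquid volume and film, followed by ten days of recovery. Wounding alone therefore cannot account for a consistent difference between them, and the mock plant is the right comparison for isolating the effect of infection.

Eggs are laid in masses and the females share a cage, so the ten cages are the replicates. She can test the proportion of eggs on the infected plant in each cage against 50%. If nine or all ten cages favour that plant, even a two-sided sign test is significant.

She could conclude that, under these conditions, sugarcane borer females prefer to lay on symptomatic F. verticillioides-infected plants over mock-inoculated ones, by about 2.3 to 1.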